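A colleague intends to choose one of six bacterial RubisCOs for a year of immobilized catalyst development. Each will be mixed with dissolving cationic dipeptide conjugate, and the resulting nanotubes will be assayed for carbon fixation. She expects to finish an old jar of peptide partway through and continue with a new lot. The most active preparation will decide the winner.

This ranking could reflect the jar more than the enzyme. Fresh, unassembled conjugates of this class can suppress bacterial RubisCO, and older powders, which may already contain tubes, typically give better activity. Isolated tubes have little apparent effect. A good candidate could thus be rejected for being tested last.

She should assemble one enzyme-free stock for 64–72 hours, centrifuge it at 418,000 g for an hour at 4 °C, and resuspend the pellet in fresh buffer. I recommend loading all six from that stock and choosing on those rates.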